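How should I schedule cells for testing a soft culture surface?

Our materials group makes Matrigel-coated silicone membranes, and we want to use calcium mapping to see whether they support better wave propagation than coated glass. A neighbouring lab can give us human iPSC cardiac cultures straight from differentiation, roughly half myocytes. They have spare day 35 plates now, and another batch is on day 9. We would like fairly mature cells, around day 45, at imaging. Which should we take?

Take the younger batch and mature it on your membranes. The day 35 plates look like a shortcut, but unpurified cardiomyocytes lifted after around day 20 often knit together poorly. You could get fragmented waves on both surfaces and learn little about your silicone.

Wait for coordinated beating, then seed both materials on the same day within days 12-18, ideally day 15. Dissociate with TrypLE for about 5 minutes at 37°C and plate in RPMI/B27 containing 10 µM Y-27632. Keep feeding them in place until day 45. Even for a quick preview, allow 10 days.

Ask your neighbours to keep some original wells as day 45 references. Check that your glass samples follow every stimulus at 60 and 100 bpm without wave breaks before judging the membranes.

The cutoff has only narrow support and may differ for your line or surface, so try days 14, 18 and 24 with a common imaging age. Purified or commercial cardiomyocytes are a different case, since they often form good sheets when plated later.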